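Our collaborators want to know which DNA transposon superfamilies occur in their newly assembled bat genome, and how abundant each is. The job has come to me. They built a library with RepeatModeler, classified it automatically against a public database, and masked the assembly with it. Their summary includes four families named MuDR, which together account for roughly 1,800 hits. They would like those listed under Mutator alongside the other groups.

Check each family for its superfamily's catalytic domain before adding up any hits. I need to do this even with a de novo library, because its names were borrowed from a database, and a wrong name spreads to every copy.

For those four, I'll profile-align six-frame translations to a curated set of diverse Mutator-like DDE domains, and compare against hAT and P too. I want all three acidic residues within matching conserved blocks. Anything that fails, and lacks terminal and target site links to a passing family, gets reported separately. Four failures would make my answer "none confirmed".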